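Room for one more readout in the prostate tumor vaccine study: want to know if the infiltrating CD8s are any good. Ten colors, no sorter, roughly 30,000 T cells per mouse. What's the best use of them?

I'd spend them on one short peptide restimulation, reading degranulation and cytokines. That tests whether the cells can respond to the vaccine antigen, which exhaustion markers alone can't tell you.

Use viability, CD45, CD3, CD8, CD107a, IFN-γ, TNF, granzyme B, PD-1 and TIM-3. Incubate for five hours with 1 µg/mL peptide, monensin and brefeldin A, with the CD107a antibody present from the start. Put about two thirds of each sample with peptide and the rest without, since 30,000 T cells may include only 10,000 CD8s. Adding congenic or dye-labeled naive splenocytes helps presentation and recovery, but costs a channel, so drop TIM-3 if you do.

Report background-subtracted responders as a percentage of CD8s, and the share of responders making both IFN-γ and TNF. Good cells do both, while dysfunctional ones tend to lose TNF first. Compare IFN-γ intensity and CD107a among responders too, since this much peptide can trigger even impaired cells. Read granzyme B in the unstimulated well, and aim for about 100 responding events before subdividing them. Run each mouse's spleen alongside, because a strong response there and a weak one in the tumor suggests local dysfunction or poor recruitment. Tetramer counts, if you have them, help separate those, but don't use them as the denominator for a percent functional. With a self antigen, they may miss tumor T cells whose receptors are too sparse or low in affinity to stain.

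If the epitopes are unknown, use plate-bound anti-CD3, accepting that bystanders will respond too. Save PMA and ionomycin for a pooled positive control, as they bypass the signaling defects you're looking for.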